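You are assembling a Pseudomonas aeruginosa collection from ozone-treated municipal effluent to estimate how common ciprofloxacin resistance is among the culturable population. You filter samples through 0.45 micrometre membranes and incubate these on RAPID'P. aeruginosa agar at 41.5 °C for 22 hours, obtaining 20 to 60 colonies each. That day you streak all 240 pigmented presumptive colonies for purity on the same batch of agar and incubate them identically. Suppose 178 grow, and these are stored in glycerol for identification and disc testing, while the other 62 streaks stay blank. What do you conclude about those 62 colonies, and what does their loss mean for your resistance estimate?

Start with what these 62 have already done. Each grew into a visible colony at 41.5 °C on a membrane, then failed the same day on the same agar. A fresh P. aeruginosa colony supplies an enormous inoculum and should normally grow at least where the loop first lands.

Ozone injury is tempting, but the cells you streaked were many generations removed from the treatment. A bad batch is unlikely when 178 streaks grew, and the colonies had little time to die of age. Poor picking could explain a few blanks, but hardly a quarter.

Now consider the temperature. At 36 °C, many related bacteria grow comfortably, while a few degrees above your setting even P. aeruginosa struggles. At 41.5 °C it usually has some margin, but many relatives are at their limit. They might manage on a membrane, cushioned from selective agents by trapped effluent solids, yet fail on bare agar. Colour would not exclude them, since it is only presumptive. Longer incubation might reveal such marginal growers, whereas 22 hours should be ample for a heavy streak of the target.

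So I expect that most of the 62 were other organisms. If so, they never belonged in your denominator, and losing them causes no bias. The remaining risk is that some were less fit P. aeruginosa, which matters because resistance mutations can alter growth under stress. The blanks themselves tell you nothing about ciprofloxacin susceptibility.

Record the 62 as unconfirmed presumptive colonies that failed subculture, and estimate resistance among those of the 178 confirmed as P. aeruginosa, stating the loss alongside. As one check, repick about twenty failures from the original membranes, if you still have them, onto nonselective agar at 30 °C for two days and identify what grows. Finding many P. aeruginosa would mean that your estimate covers a selected subset. I am moderately confident that the loss mostly removed false positives, but that remains an expectation until they are identified.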